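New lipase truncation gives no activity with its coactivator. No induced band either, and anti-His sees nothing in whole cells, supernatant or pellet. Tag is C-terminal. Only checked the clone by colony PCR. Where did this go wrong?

Most likely the clone is wrong, so sequence it before doing another prep. Colony PCR can't reveal a frameshift or premature stop, and with no detectable protein, the activity result says nothing yet about your truncation.

Whole-plasmid sequencing is easiest, and I'd send two or three colonies. Check that the truncation kept a start codon correctly spaced from the ribosome binding site, and that the frame runs into the His tag with no stop carried over in the reverse primer. If it's wrong, pick another clone or rebuild.

Meanwhile, induce the full-length construct alongside, if you have it, and put a known His-tagged protein on the blot to test induction and detection. Confirm that you're using an expression strain, since a T7 plasmid needs a host such as BL21(DE3).

If all that checks out, the protein is probably poorly translated or rapidly degraded. Use fresh transformants and blot whole cells at one hour, three hours and overnight. A band that appears and fades suggests degradation, so try 16 to 18 °C with 0.1 mM IPTG, or co-express the coactivator. If nothing ever appears, an N-terminal SUMO or MBP fusion often rescues translation. Failing that, move the boundary using an AlphaFold model to avoid cutting into the fold.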